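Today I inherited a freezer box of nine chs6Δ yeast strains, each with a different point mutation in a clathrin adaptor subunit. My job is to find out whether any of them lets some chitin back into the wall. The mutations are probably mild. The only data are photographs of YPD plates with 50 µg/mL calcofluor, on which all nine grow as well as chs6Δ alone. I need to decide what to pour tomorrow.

Calcofluor sensitivity depends on the medium and on a cell's other defects, as well as on its chitin. Those photographs could therefore hide partial restoration, and YPD at 100 µg/mL could inhibit my adaptor mutants without any chitin gain. I'll stay at 50 µg/mL and use synthetic complete agar, where cells reportedly make more chitin, adding 70 mM potassium phosphate at pH 7.0 to keep the dye dissolved. I'll compare dilutions with chs6Δ, with and without dye. Since this rests on little evidence, I'll first check that chs6Δ apl6Δ shows inhibition, then measure chitin in any hits.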